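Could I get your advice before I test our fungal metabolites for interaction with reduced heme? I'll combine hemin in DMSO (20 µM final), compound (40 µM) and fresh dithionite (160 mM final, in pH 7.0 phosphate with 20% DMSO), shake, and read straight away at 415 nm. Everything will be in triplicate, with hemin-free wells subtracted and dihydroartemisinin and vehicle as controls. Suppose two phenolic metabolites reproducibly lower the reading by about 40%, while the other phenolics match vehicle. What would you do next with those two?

I start from what this kind of assay was built around: artemisinin-type peroxides, which ferrous heme activates and which then alkylate or degrade the porphyrin, weakening its Soret band. It quietly relies on the compound contributing little uncorrected colour, leaving the iron reduced, and lowering the absorbance by acting on heme itself. Do phenolics share those properties? Your hemin-free wells handle colour, provided they also contain dithionite, since any quinones will change spectrum on reduction.

My next thought is that phenolics are redox active and might simply shift the balance between ferric and ferrous heme. To do that, they would have to compete with 160 mM dithionite, a 4,000-fold excess over compound and 8,000-fold over heme. An antioxidant has nothing left to reduce, and an oxidant at 40 µM cannot exhaust that reserve. Dissolved oxygen, roughly 0.25 mM, cannot either during a prompt read. The other phenolics matching vehicle also argues against a general antioxidant effect, so I would set this aside.

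The property I can't assume is artemisinin's chemistry. A 40% fall corresponds to roughly 8 µM heme if the affected portion stops absorbing entirely, and more if its band merely shifts. That is well within reach of 40 µM compound, but complex formation, induced aggregation and porphyrin damage could all produce it. This limits what I can say about mechanism without undermining the hits.

I would therefore take both forward as real hits for interaction with reduced heme. I would run a concentration series, roughly 5 to 160 µM, recording spectra from 350 to 700 nm over time beside vehicle and dihydroartemisinin. A shifted, saturable band would suggest binding, a raised baseline with pelletable colour would suggest aggregation, and progressive bleaching would suggest degradation. Then I would use LC-MS to look for heme loss, compound consumption and adducts, remembering that a reversible complex may not survive chromatography.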